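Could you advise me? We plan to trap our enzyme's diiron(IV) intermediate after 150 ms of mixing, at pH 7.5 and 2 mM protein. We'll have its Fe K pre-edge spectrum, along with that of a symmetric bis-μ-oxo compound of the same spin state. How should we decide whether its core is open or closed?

So far you have one observable for choosing among related structures. Where candidates coincide on that observable, the familiar one tends to get the credit. Pharmacologists meet this when a drug travels in an albumin-sized plasma fraction even without albumin, possibly carried by another protein of similar size.

Your familiar explanation for a strong pre-edge will be terminal Fe=O. However, lopsided bridges can make a closed core about four times as intense as a symmetric one, on limited computational evidence. You could wrongly call it open.

Since even that excess cannot decide, model symmetric closed, distorted closed and open sites within your protein. Obtain the Fe–Fe distance by EXAFS: about 2.8–3.0 Å indicates closed, and 3.2 Å upward indicates open. Add Mössbauer spectroscopy, where a single narrow doublet counts against the distorted closed form. Accept only a candidate that fits all three measurements.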